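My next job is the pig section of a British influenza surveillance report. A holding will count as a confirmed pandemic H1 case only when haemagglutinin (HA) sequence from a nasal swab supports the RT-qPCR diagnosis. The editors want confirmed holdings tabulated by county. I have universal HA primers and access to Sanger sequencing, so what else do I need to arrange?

My table will undercount holdings if their swabs won't sequence. Most positive European pig swabs, strong ones included, yield nothing dependable with at least one universal HA set, and pandemic H1 is among the lineages affected. The pan-HA-SIV pool, cycled as intended, rescues roughly two failures in three.

I need its four pairs, for pandemic H1, avian-derived H1, human-derived H1 and H3, at 5 pmol per primer in a 25 µL one-step SuperScript III/Platinum Taq reaction. I must also change the cycler settings to 48°C for 30 min, 94°C for 2 min, 45 rounds of 94°C for 30 s, 55°C for 30 s and 68°C for 40 s, and a last 2 min at 68°C. The 180–230 bp product is enough to confirm lineage.

Our viruses are newer than the 2015–2016 ones it is known to handle, so I'll first try both assays, with controls, on about eight swabs below matrix Cq 28 spanning our lineages. I expect few reads above Cq 30. I'll book the confirmations with the pool and list unreadable cases as RT-qPCR positive but unconfirmed.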